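When does "not found" mean "removed"? A myosin motor isolated on beads may retain its tightest partner but lack calmodulin, which normally fills most of its light-chain sites. Washing probably carries the faster-dissociating partner away.

Likewise, EDTA speeds up cyanobacterial photosynthetic membranes by removing part of ATP synthase, but also detaches their light-collecting antennae, hiding much of the gain in dim light. Both preparations select for whatever holds on best.

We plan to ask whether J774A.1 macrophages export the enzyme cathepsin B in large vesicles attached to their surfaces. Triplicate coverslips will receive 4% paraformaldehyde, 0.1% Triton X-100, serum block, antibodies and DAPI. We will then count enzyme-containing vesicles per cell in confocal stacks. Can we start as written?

Look for anything peripheral that must endure a harsh step, since it will tend to be underrepresented afterwards.

| Role | Motor | Membranes | Macrophages |
|---|---|---|---|
| Step | Washing, probably | EDTA | Detergent |
| What stays | Tight partner | Photosystems | Cells |
| What goes | Calmodulin | Antennae | Vesicles |
| False reading | No binding | Little gain | Little export |

The first two losses can be repaired with purified components. A vesicle count cannot, so revise before starting.

- Abandon 0.1% Triton, as even 0.004% with 0.01% SDS releases fixed vesicles.
- Substitute 0.0015% SDS and 0.0006% Triton in PBS for 8 minutes at room temperature.
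- Wash once, gently, and use no detergent thereafter.
- Allow for losing approximately half anyway, and label stained counts as underestimates.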